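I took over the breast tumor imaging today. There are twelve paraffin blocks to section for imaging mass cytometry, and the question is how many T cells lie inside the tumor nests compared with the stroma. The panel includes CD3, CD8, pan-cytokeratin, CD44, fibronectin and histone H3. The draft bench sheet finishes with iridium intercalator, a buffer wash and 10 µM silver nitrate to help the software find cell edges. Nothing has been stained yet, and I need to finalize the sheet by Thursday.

Silver going onto a slide that already holds iridium is what stops me. Even at 10 µM, the two can precipitate as flakes, which I could end up counting as nuclei. The cell edges might look fine, and throwing away the silver data later would not clean up iridium. I am crossing that step out.

My sheet will end with two Tris-buffered saline washes, ten minutes of intercalator, one five-minute buffer wash, a quick dip in doubly distilled water and overnight drying at room temperature.

I can get edges from pan-cytokeratin, CD44 and fibronectin. For each, I will subtract the 0.5th percentile, divide by the gap between the 99.5th and 0.5th percentiles, and clip to between zero and one. Then I will average whichever stain well and give the software that image plus iridium, after checking that iridium follows H3.

Could I just dilute the silver? That is not a demonstrated fix, and the mechanism is unsettled. I would need spare slides with each stain alone and both together, all for an outline I can already get.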